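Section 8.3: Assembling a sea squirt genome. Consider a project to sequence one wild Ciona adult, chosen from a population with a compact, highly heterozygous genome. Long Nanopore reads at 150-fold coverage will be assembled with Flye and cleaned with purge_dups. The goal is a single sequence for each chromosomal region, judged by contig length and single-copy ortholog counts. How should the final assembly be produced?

If one purge leaves many haplotigs, or redundant allelic contigs, remove their reads and assemble again from scratch. Purging alone rebuilds no contigs, so it can understate the contiguity the data allow.

Flag haplotigs with purge_dups, then place reads uniquely on the entire assembly, including those contigs, using LAST and last-split. Discard reads placed on haplotigs and rerun Flye. Continue until nothing is flagged, reviewing depth cutoffs as coverage drops and retaining each version.

Experience with tunicate genomes near 60 Mb shows that flagged haplotigs eventually disappear and contiguity usually improves in the opening rounds. Whether this outperforms re-purging and joining contigs has not been tested.

The preferred version combines long contigs with few duplicated BUSCO genes and no appreciable loss of completeness. It may come before the last. Score it identically against the re-purged first draft, before joining, and retain that draft if there is no gain. Finally, map the unfiltered reads. If joins lack spanning reads or new regions show twice the diploid depth, use an earlier round. Otherwise, accept the assembly.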